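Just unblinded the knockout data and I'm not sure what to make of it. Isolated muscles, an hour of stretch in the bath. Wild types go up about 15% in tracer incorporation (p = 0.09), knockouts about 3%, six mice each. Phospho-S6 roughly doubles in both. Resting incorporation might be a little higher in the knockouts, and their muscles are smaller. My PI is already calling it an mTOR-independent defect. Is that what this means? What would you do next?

No, not yet. The wild-type response is itself uncertain, and with six mice each, 15% versus 3% could easily be noise. The test you need is the genotype by stretch interaction, with its confidence interval, accounting for pairing within mice.

Check the medium too. In Krebs, even with glucose and amino acids, stretch can activate signaling in EDL with little rise in synthesis, leaving little response for a knockout to lose. If you used buffer, pilot wild types in high-glucose DMEM, measuring both endpoints, before adding animals.

If the gap holds up, I'd consider these explanations:

- A higher baseline could leave less room to respond. Plot absolute rates per milligram of protein, and see whether both genotypes reach the same stretched value.
- Smaller muscles may get a different stimulus or better oxygenation. Compare strain and passive stress from your traces, and scale stretch to each muscle's optimal length.
- There could be a real translational defect, but it may still involve mTOR. S6 phosphorylation can saturate and can rise with stretch even under rapamycin, so blot leftover lysate for p70 Thr389 and 4E-BP1 Ser64.

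Do those checks first, then repeat with a fresh, blinded cohort, using contralateral controls and measuring free-pool labeling. Power it for the interaction, which could mean 25 or more mice per genotype. If the defect replicates, test both genotypes with and without Torin 1 (about 250 nM), since rapamycin spares some mTOR outputs. If mTOR signaling is intact, look at eEF2, eIF2α and total RNA.

For now, I'd tell your PI that the knockouts may have a blunted synthesis response despite preserved S6 phosphorylation.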